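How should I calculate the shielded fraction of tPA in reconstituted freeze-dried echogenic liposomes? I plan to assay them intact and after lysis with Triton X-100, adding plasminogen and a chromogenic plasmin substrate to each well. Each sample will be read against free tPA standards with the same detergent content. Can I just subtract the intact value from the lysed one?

Yes, you can. Subtraction can undercount when tPA is read directly with a small peptide substrate, which shielded enzyme in these liposomes can still cleave. Labs get differing results with that format, so its users need to check their preparations with the inhibitor PAI-1.

Your signal depends on plasminogen, which cannot reach shielded tPA in intact liposomes, and your standards already account for Triton. Convert each reading to a concentration with its matching curve, and report **100 × (lysed − intact)/lysed** as the shielded percentage.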